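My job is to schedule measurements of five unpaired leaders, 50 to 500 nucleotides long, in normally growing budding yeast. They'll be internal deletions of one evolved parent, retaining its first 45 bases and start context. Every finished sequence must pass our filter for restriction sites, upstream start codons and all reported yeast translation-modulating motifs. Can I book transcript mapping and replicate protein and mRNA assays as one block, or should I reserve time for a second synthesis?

The timetable depends on whether this family, cut from one computationally selected ancestor, varies in anything besides size. Selection can concentrate unintended signals, leaving the longest member with the largest share. With unpaired yeast leaders, cytosine-rich repressive motifs probably inflate the length effect in that way, and discovering them late would mean rebuilding.

But they have to survive into the constructs. They are among the reported motifs, and the filter applies to each finished leader, so it covers deletion junctions too. The cap end is also constant. A second synthesis aimed at those problems would just repeat the present design rules.

I'll book one block, with enough independent cultures to resolve steps within a total decline that may be only about twofold.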